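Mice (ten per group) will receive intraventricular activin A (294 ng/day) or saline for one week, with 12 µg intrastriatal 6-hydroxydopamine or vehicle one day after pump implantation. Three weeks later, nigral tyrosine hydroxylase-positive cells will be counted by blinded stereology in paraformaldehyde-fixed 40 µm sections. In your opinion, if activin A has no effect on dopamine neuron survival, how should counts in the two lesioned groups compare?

I'm counting stained cells, so I wonder whether activin could keep tyrosine hydroxylase detectable in injured neurons without saving any. The dose is about 11 pmol daily, which in roughly 0.5 mL of daily cerebrospinal fluid production gives around 20 nM. That could certainly signal during infusion.

But infusion ends six days after the lesion, leaving about two weeks before counting. Cerebrospinal fluid turns over in hours, Smad signalling fades within hours to a day or so, and the enzyme turns over in days. Any direct boost in expression should be largely gone.

Could a lasting difference in silenced cells remain? Suppose roughly 6,000 neurons per side fall to 3,000 stained ones. A convincing difference would need perhaps 600–900 extra visible cells. Marker loss without death is most prominent early, and by three weeks much of it has resolved into death or recovery. Some silent survivors will remain, but activin would have to restore many of them durably, which is possible but unlikely.

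If activin doesn't affect survival, I expect similar counts in the two lesioned groups, both well below their vehicle controls, perhaps by about half. If they did differ, I'd check Nissl or NeuN counts before claiming rescue.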